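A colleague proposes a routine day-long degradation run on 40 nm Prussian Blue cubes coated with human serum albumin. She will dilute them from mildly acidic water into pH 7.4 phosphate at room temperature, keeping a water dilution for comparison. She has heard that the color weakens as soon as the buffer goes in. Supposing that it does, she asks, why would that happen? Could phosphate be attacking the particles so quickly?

The peak does fall by about a fifth in seconds, moving from roughly 710 to 685 nm, but the driver is a reversible acid-base equilibrium centered near pH 6.7. Sodium hydroxide lowers and shifts the band without any phosphate, and acid moves it back. Water bound to surface iron(III) may well be what gives up the proton, though that assignment is unproven.

Her water comparison would count this change as decomposition. She should read the buffered sample at 690 nm directly after mixing, maintain its pH, and express later readings as percentages of that value.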